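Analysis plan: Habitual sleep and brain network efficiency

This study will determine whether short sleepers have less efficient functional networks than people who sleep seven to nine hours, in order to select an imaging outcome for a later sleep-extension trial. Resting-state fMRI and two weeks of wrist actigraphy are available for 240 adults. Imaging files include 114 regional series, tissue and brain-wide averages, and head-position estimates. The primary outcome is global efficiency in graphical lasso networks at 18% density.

The brain-wide signal will be regressed from each regional series before any network is fitted. Writing that signal as g, we will estimate x = a + b·g + e and use only e as input. Our primary density lies inside the approximate 5–25% interval where graphical lasso on its own still reflects head motion, with relative insensitivity confined to denser graphs. Restlessness among short sleepers could thus lead us to select a misleading trial outcome. Treating g as an additional network variable will not serve as a correction. Despite its apparent equivalence under partial correlation, it is expected to preserve the motion associations that advance regression reduces.

The full workflow will run in this order.

1. Nuisance regression will cover drift, white matter, cerebrospinal fluid, six realignment parameters, their preceding values and the squares of those twelve terms. We do not expect this to eliminate motion dependence.

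2. Data will then split into a primary branch with global regression and a sensitivity branch without it, because the procedure can itself distort group differences.

3. Participant-specific penalties will produce equal densities on a grid from 2% to 50%, including 18%.

4. Efficiency will be correlated with mean framewise displacement throughout the grid. Branches will be compared by bootstrapping participants, with identical draws for both. This check is required because the supporting evidence is sparse and may not extend to heavy movers, other input scaling or other estimators. Any exploratory model with a global node will report that node's edges and any changes among regional edges.

5. The sleep effect will be estimated from efficiency ~ sleep group + mean displacement + mean connectivity. Mean connectivity is the participant's brain-wide average pairwise correlation. Edges will not also be adjusted, as this offers no clear further gain.

Both branches will inform the choice of outcome. If sleep and movement are closely related, we will note that adjustment may have removed real effects, and that residual motion associations may partly reflect neural activity.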